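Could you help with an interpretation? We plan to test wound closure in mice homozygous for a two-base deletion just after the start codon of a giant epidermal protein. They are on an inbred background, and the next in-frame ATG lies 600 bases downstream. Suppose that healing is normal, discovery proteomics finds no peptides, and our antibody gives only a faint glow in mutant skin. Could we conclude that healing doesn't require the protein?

Your conclusion depends on a removal that you have specified but not measured down to zero. Interventions often leave a remainder, and if that suffices for the job, the outcome looks independent of whatever was targeted. Speech researchers meet this when software set to erase the variation in a speaker's vowels leaves much of it in the headphones, probably through tracking errors. Unchanged speech then cannot show that hearing is irrelevant.

Your deletion is the software setting, and the glow may be what still gets through. You could end up dismissing a protein that heals wounds at low abundance.

A frameshift at the start can leave up to about 10% of normal protein, probably by initiation downstream, although that figure rests on one large protein. Neither a distant ATG nor missing peptides excludes this. Delete the gene independently, check the locus, and confirm that the transcript is gone. Then stain wild-type, frameshift and deletion skin together. Signal that the frameshift has and the deletion lacks is residual protein. Until then, report only that healing tolerates strongly reduced expression.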